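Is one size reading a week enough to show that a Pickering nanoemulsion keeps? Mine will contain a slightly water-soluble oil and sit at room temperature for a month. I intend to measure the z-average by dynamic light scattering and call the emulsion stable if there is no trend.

No, you need the whole size distribution. Dodecane nanoemulsions stabilised by one type of copolymer particle coarsen through Ostwald ripening over weeks, yet the z-average can, puzzlingly, remain almost constant as polydispersity roughly doubles. Yours could be similar. Measure fresh and month-old replicates by analytical centrifugation as well as light scattering, and overlay the volume-weighted distributions. If the techniques agree, keep light scattering, with polydispersity, for that recipe and duration. If the width or coarse fraction rises beyond replicate variation, report your emulsion as changing.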